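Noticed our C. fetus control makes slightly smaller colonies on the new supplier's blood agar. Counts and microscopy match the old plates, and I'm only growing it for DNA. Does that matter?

No, that doesn't matter for DNA. Colony size often varies a little with the agar base and blood, and matching counts and microscopy show that the strain is recovering normally.

Harvest at your usual time, sweeping an extra plate if the pellet looks small, and note the new supplier and lot in your records.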